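At a glance, I'd have called them contaminants: cells from the outer layer of a larval zebrafish heart that also glow with a muscle reporter. But some are true outer cells of the ventricle, faintly labelled for reasons nobody knows. Sorting them away depletes that region, while general markers for the layer still look fine.

What I take from this is that a purity rule can remove a whole subgroup and leave a convincing remainder. Now for my own job.

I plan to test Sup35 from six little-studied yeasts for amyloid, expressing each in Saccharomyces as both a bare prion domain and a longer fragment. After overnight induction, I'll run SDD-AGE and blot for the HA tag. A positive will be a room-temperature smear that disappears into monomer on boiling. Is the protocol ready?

I too have defined membership by how the best-known members look, so any real positive that looks different will vanish without warning. Demanding collapse is my sorting gate, and highly resistant amyloids are my ventricular cells. I'd undercount amyloid formers while my controls looked perfect. Unlike the sorter, I can't settle identity by anatomical position, so I'll need staining.

The particular exceptions have to be learned, and they rest on one ortholog. Its amyloid partly survives boiling. Its bare domain also needs boiling to enter the gel, though a longer construct doesn't, so I must judge each construct separately.

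I'll run paired aliquots, held for seven minutes in 1% SDS at room temperature or boiling, beside a control that should collapse. A polymer smear in either lane will count, pending thioflavin T and hexanediol checks, even if the unheated lane is blank.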